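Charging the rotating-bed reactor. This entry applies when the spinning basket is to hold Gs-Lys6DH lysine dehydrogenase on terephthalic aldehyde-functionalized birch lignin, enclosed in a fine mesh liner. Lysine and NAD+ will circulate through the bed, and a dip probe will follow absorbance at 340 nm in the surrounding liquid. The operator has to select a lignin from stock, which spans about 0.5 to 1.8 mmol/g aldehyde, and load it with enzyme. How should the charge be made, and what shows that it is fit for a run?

Amounts are for 0.5 g of lignin and scale with the basket charge.

1. Select lignin with about 1.5 mmol/g aldehyde. The usual habit of keeping reactive groups sparse to limit distortion backfires for this enzyme on this carrier. Dense lignin gives roughly thirty times the recovered activity of sparse lignin, so this choice matters more than any later step.

2. Incubate the powder for 16 h in 5 mL of branched 60 kDa polyethyleneimine (10 mg/mL in 100 mM bicarbonate, pH 10). The coating raises activity a further two- to threefold, possibly by keeping the protein away from the hydrophobic backbone.

3. Filter, treat with 5 mL of sodium borohydride (1 mg/mL) for 1 h in a vented vessel, and wash. Reduction fixes the coating to the lignin, and it is done before any enzyme is present.

4. Prepare enzyme at 0.5 mg/mL in 10 mM phosphate, pH 8, and assay a sample under the intended reaction conditions. This establishes how much activity is being offered.

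5. Mix 5 mL of that solution with the coated powder for 1 h at 25 °C, then filter and wash. Binding to the coating is reversible, so use the same dilute buffer for washing.

6. Put the solid in the liner, start the basket and measure the initial rate of NADH formation. Calculate recovered activity as 100 times the total activity of the solid divided by the total activity offered. Do not substitute protein uptake, because nearly all the enzyme binds even to sparse lignin that ends up barely active.

7. Size the charge from the measured rate, since recovery on lignin trails that on conventional supports. Divide the rate the run requires, in µmol/min, by the solid's activity in µmol/min per gram, and load that mass of the coated, dense lignin into the basket.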